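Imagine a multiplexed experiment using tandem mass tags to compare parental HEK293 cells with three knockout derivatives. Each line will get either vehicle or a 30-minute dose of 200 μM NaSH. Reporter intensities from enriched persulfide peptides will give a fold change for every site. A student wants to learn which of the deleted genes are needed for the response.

The detail that matters is the short NaSH pulse, since the whole comparison assumes that parental cells respond to it.

**1. Why might this design reveal nothing about the genes?**

By SILAC proteomics, this treatment gives almost no measurably increased sites in HEK293 cells. Changing to mass tags is no reason to expect otherwise. Without a parental response, there is nothing for a knockout to abolish.

**2. Does it follow that sulfide salts never work?**

No. They increase overall persulfidation in several other cell types over exposures of 1 to 24 hours. Laboratories obtain different outcomes, and the reason is unresolved, so the student must check her own system.

**3. What should she do first?**

She should test parental cells in her tagging assay with vehicle, NaSH and Na₂S₄ at the same dose and time. That polysulfide raises nearly all quantified sites, so its failure would send her to the reagents, enrichment and normalization. If it alone works, she can try other sulfide doses and times. She should add the knockouts only after confirming a parental response.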